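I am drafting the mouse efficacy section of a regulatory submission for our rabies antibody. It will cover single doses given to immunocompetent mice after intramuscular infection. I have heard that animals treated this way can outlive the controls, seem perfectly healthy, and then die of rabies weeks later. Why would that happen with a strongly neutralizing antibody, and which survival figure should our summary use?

With some lyssaviruses, replication can continue at the inoculation site while treated mice look well, and virus later surges in the brain. Why control fails in immunocompetent animals is unsettled. Their immune response might be inadequate, or the virus might outlast or escape the antibody.

Some labs see lasting survival instead, so check your own regimen by recording weight and signs in every dosing group to about day 100. Show survival at the last control death for comparison, but make day 100 survival the submission's efficacy figure.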